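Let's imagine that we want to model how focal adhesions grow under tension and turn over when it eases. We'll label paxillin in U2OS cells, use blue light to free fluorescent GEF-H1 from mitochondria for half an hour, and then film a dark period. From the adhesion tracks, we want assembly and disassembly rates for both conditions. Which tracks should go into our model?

Released GEF-H1 often stays in the cytosol after the light goes out. Use every track, and your dark-period rates will mix recovering cells with cells that are still stimulated. We'll start with the NTOM20-CCL-moxBFP-CCL-LOV2 anchor, although we can't say how far it outperforms plain TOM20-LOV2. Even so, expect to lose about half the cells. Before tracking anything, check each cell for cytosolic cargo dropping toward baseline and mitochondria lighting up again. Then compare light and dark rates within the cells that pass, and tell your readers how many didn't.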